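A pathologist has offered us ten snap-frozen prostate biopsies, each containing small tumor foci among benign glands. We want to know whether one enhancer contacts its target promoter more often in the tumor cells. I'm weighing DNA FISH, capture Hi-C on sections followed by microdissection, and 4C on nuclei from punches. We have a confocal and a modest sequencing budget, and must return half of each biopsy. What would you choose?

I'd choose DNA FISH, provided the enhancer and promoter are at least about 100 kb apart. It uses only a few sections and lets you compare tumor with benign glands in the same patient. Small foci are unlikely to yield enough unique molecules for capture Hi-C, and punches for 4C would be both low in input and mixed with benign cells.

1. Agree on the half to return and divide it without thawing. Cut 10 to 15 µm cryosections, and have the pathologist mark tumor on adjacent H&E, adding AMACR and p63 where needed.
2. Order differently labeled oligo probes covering 20 to 30 kb at the enhancer, the promoter and a control site equally far away on the promoter's other side.
3. Fix in 4% formaldehyde for 10 minutes and permeabilize in 0.5% Triton. Start with denaturation at 80°C for five minutes in 50% formamide buffer, then hybridize overnight at 37°C. Optimize on spare prostate first.
4. Collect stacks at 0.2 µm steps, correcting chromatic shift with multicolor beads. Favor red and far-red dyes for the key pair, since prostate autofluoresces.
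5. Measure 100 to 200 alleles each in tumor and benign luminal cells per biopsy, excluding cut nuclei. Compare 3D distances and the fraction below a preset cutoff, such as 250 nm, using patients as paired replicates.

Count spots and record nuclear size too, because copy gains can create false proximity and larger nuclei can lengthen distances. FISH measures proximity, so a negative result won't exclude brief contacts.

If the separation is much below 100 kb, a confocal will struggle to detect a difference. In that case I'd use capture Hi-C with microdissection, piloting on the biopsy with the most tumor and pooling sections toward tens of thousands of nuclei. Start those sections at 8 to 10 µm, since restriction enzymes can digest thicker ones poorly, and check a spare digest on a gel because the limit in prostate is uncertain. I'd reserve 4C for a focus large and pure enough to give around 100,000 nuclei.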